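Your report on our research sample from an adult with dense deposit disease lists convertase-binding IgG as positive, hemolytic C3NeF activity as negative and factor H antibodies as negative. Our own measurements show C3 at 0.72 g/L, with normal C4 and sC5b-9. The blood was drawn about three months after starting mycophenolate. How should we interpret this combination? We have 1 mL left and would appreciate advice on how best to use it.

The best fit is a convertase-binding antibody whose stabilizing activity is weak or below the hemolytic assay's detection limit, so C3NeF is neither confirmed nor excluded. Mildly low C3 with normal C4 and sC5b-9 suggests modest alternative pathway consumption without measurable systemic terminal activation, which is compatible with dense deposit disease. Mycophenolate may have lowered the antibody level, but only a pretreatment sample could support that.

One alternative is an antibody against factor B or C3b, which can also give a positive convertase-binding result. Another, if the hemolytic assay used whole serum, is a properdin-inhibited C3NeF, which binds in the ELISA but stabilizes only when properdin is absent or blocked. In an adult, a monoclonal immunoglobulin also needs excluding, particularly over age 50.

I'd thaw the sample once, aliquot it and keep it at −80°C. Use about 100 µL first for factor B and C3b antibody ELISAs, as these most quickly separate the explanations. Put 400 µL toward IgG purification and a stabilization assay at several concentrations, with and without properdin (for example, in normal and properdin-depleted serum), alongside healthy IgG. Dose-dependent stabilization would confirm a nephritic factor, and much stronger activity without properdin would indicate the inhibited type, whose clinical relevance is unknown. If the ELISAs and stabilization assay are negative, report convertase-binding IgG of uncertain functional significance.

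Keep the remaining 500 µL for comparison with any pretreatment or later sample. Ask the clinical team for serum immunofixation and free light chains on fresh blood, plus C3 and Bb or C3d at follow-up. These findings alone shouldn't change treatment, which depends more on proteinuria and kidney function.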